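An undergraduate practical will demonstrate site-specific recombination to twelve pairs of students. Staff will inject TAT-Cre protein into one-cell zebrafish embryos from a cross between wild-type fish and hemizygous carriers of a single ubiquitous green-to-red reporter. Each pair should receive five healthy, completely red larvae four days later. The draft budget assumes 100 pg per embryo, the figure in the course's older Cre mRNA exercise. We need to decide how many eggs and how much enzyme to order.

**Dose assumed.** The order will be based on 2 ng per embryo. At the drafted 100 pg, TAT-Cre produces no visible recombination, so no number of eggs would supply the class. At 0.5 ng, students would see mainly mosaics. From about 1 ng, most healthy carriers convert completely, with early survival like that of controls. Since the real requirement may be as much as twice that nominal figure, we will plan on the top of the 1–2 ng range.

**Rehearsal.** Our lot and line may respond differently, so staff will divide one clutch among 0.5, 1, 2 and 5 ng and a mock injection. They will deliver calibrated 2 nL drops at 0.25, 0.5, 1 and 2.5 µg/µL. Every drop will go into the cell, as filling the chorion does not produce detectable conversion.

**Scoring.** Health will be recorded on day 1 and colour on day 4. A red larva will count as completely converted only if its green has disappeared. A few will be tested by PCR for the unrecombined allele. Larvae with neither colour will be classed as non-carriers.

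**Selection.** For each dose, we will divide the number of healthy, completely converted larvae by the number of eggs injected, and choose the highest yield. This counts the cost of toxicity. A 10 ng dose converts all healthy carriers, for example, but leaves about half the embryos dead or malformed.

**Quantities.** The class needs 60 larvae. Half the eggs will carry the reporter, and about two thirds of those should be usable at a working dose, so the provisional requirement is 60 ÷ (1/2 × 2/3) = 180 eggs. We will update this with the rehearsal yield.

Allowing a margin, we will book 270 fertilised eggs plus controls and a rehearsal clutch. These 270 injections use only 0.54 µg, so we will order 50 µg, at 2.5 µg/µL or above, to cover dilutions and needle loading.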